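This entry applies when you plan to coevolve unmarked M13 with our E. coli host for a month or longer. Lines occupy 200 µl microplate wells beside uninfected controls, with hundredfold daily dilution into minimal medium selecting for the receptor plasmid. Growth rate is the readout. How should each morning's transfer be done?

Most people would simply dilute and watch growth, but most lines can then lose M13 while still growing quickly.

1. Dilute overnight uninfected ancestor 1:100 to supply susceptible hosts.
2. Add 2 µl of this and 2 µl of yesterday's culture to 196 µl medium, because about 1% fresh hosts maintains M13.
3. Treat controls identically, since supplementation introduces gene flow as well as horizontal transmission.
4. Freeze all lines regularly to allow restarts.
5. Spot their filtrates on ancestral lawns, checking negatives by PCR, because growth conceals loss. Restart lost lines from phage-positive stock.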